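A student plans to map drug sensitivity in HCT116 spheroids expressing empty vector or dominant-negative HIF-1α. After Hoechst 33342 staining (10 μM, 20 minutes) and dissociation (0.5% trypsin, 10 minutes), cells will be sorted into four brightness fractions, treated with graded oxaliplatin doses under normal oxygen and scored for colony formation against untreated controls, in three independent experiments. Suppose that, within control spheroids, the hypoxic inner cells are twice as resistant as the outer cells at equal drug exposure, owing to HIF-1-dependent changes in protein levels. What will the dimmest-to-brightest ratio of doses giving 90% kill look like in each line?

The main thing to consider is whether the inner cells keep their resistance once they leave the spheroid. They reoxygenate during dissociation, and HIF-1α is degraded within minutes, well before sorting ends. However, your proposed resistance lies in the levels of downstream proteins, which generally take many hours to days to reset. A sort lasting an hour or two should leave most of that difference intact. Some could fade during drug exposure and the subsequent damage response, but losing it altogether would require unusually short-lived effectors or a long recovery before dosing.

The second question is whether brightness reports depth well enough. A 20-minute Hoechst pulse gives a steep gradient from the surface inward, and DNA-bound dye is largely retained through brief trypsinization. Neighbouring fractions will overlap, but the extremes should be well separated. Provided the spheroids have a substantial viable hypoxic zone, mixing should only trim the ratio. Toxicity from the dye or trypsin should be modest, and normalizing each fraction to its own untreated control accounts for differences in plating efficiency.

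Inner cells may also cycle more slowly for reasons unrelated to HIF-1, which could leave some resistance in the dominant-negative line. Your premise assigns the twofold difference to HIF-1, though, so there is little reason to expect a large residual. Drug penetration does not contribute, because the cells are dosed after dissociation.

I would expect a dimmest-to-brightest dose ratio approaching 2 in the empty-vector line, roughly 1.5–2, with the middle fractions falling in between. The dominant-negative line should give a ratio near 1, assuming the construct blocks HIF-1 effectively. Have the student dose promptly after sorting and keep the exposure short, since overnight attachment or several days in drug would give the protein differences time to fade.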